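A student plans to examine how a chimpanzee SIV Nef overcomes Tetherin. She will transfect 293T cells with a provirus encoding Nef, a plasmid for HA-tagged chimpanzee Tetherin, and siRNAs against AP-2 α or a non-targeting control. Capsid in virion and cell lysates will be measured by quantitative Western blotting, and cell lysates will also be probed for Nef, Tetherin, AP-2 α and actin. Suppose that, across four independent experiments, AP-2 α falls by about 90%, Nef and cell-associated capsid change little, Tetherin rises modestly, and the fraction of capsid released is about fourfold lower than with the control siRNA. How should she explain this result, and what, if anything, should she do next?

Let's draw Tetherin holding virions at the surface, and Nef linking its cytoplasmic tail to AP-2 to clear it from budding sites. If we remove AP-2, Nef should still be made, Gag should still be made, and fewer particles should escape. That matches her blots.

Now we ask whether losing a general adaptor could reduce release by itself. It would have to cause most of a fourfold drop. Budding relies on Gag and ESCRT proteins and does not require AP-2, while steady Nef and cell-associated capsid argue against broadly sick cells. A general defect that large seems unlikely.

Next we consider the extra Tetherin. AP-2 contributes to its normal internalisation, so knockdown could strengthen restriction independently of Nef. That may contribute, but a modest rise would have to overwhelm a functioning antagonist to explain the whole effect. The rise is also what we would expect if Nef could no longer remove it, although a lysate blot does not tell us the surface level.

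So we would explain the result as evidence that this Nef needs AP-2 to counteract chimpanzee Tetherin efficiently. To establish specificity, she should repeat both siRNA treatments with Nef-positive and Nef-deleted provirus, each with and without Tetherin, keeping the Tetherin dose low enough that release remains measurable. We expect little effect of knockdown without Tetherin, and with Tetherin we expect Nef's release advantage to shrink or disappear. Surface staining would then test whether Nef's removal of Tetherin is also lost.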